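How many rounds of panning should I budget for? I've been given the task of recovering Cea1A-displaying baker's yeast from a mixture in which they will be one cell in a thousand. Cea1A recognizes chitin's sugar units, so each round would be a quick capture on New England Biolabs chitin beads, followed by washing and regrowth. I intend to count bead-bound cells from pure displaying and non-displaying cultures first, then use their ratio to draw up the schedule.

That ratio is only useful if I partially digest the beads with chitinase. Cea1A yeast bind digested beads efficiently, whereas brief contact with untreated ones gives no specific capture. I would wrongly conclude that panning is hopeless.

I'll treat beads with *Trichoderma viride* endo- and exochitinases, trying several durations because the best one isn't pinned down, and wash out the freed sugars. Then I'll compare both cultures on treated and untreated beads, discounting cell clumps. I'll base the schedule on the most selective digest and use that preparation in every round.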